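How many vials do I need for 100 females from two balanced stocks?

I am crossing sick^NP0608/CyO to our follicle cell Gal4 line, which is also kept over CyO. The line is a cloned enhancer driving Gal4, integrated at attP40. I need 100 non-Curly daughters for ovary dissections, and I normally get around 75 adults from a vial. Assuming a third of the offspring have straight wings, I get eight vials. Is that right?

Yes, eight is the right average, and ten would give you a comfortable margin.

The one-third rule breaks down when the driver insertion damages the same gene that is mutated on the other chromosome. With your allele, the driver to watch for is 109-30-Gal4. That follicle stem cell enhancer trap lies in *sickie* (*sick*) and fails to complement sick^NP0608. It behaves as a *sick* mutant chromosome, and crossing those two balanced stocks gives essentially only Curly adults.

Your driver is at attP40, a mapped landing site well away from *sick*. Its pattern comes from a cloned enhancer, and its chromosome still supplies a normal copy of *sick*. You can plan in the usual way.

1. List the offspring. Driver/CyO and sick^NP0608/CyO are Curly, driver/sick^NP0608 is straight-winged, and CyO/CyO dies. One of three surviving classes is yours.
2. Work out the yield. A vial of 75 adults should contain 25 straight-winged flies, of which 12.5 are female on average.
3. Divide your target by that yield. You get 100/12.5 = 8 vials, or in general 2N/(Af) for N females, A adults per vial and class fraction f.
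4. Set up ten vials with virgins from one stock and males from the other. Raise them at 25 °C, where Curly is easy to score, and remove the parents before any offspring emerge.
5. Sort the daughters once their wings have fully expanded, and feed them yeast for a couple of days before dissection.
6. Raise controls alongside them, with the same attP40 driver over a normal second chromosome.

If you later add a UAS construct, remember that NP lines are Gal4 insertions themselves, so both chromosomes could drive it. That has no bearing on the cross you describe, which you can start as soon as you have virgins.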